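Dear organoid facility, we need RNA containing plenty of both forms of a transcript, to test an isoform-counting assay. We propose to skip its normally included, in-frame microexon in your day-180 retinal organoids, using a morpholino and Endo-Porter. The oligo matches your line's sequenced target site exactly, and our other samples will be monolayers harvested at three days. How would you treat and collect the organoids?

A mismatched target would be most people's first concern, but the sequencing excludes that.

We would look harder at sharing one harvest date between unlike materials, since the slower one gets cut short. Horse blood, for unexplained reasons, reaches its peak neutrophil burst late, and looks weak when recorded on other mammals' timings. Three-day organoid RNA would probably be nearly all full-length, leaving you with a poor test sample and unfair doubts about the oligo.

Skipping in this tissue can build for a month. Going by scant evidence, allow for about a third at week four after one 10 µM dose, or over half with weekly doses. We suggest four weekly 10 µM doses and collection on day 28. Should you need more skipped RNA, we would prolong dosing before raising the concentration, as toxicity grows from 25 µM.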